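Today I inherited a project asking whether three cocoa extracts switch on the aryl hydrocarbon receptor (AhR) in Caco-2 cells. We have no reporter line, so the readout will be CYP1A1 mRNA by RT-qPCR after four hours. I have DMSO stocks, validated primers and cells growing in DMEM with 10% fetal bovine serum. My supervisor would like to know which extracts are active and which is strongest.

My answer will be a ratio to vehicle, so I need AhR to be quiet in the vehicle wells. Dosing in fresh medium could spoil that. DMEM can drive AhR reporters to a few hundred times their PBS signal even after storage in the dark, and bovine serum cancels a share that changes between runs. CYP1A1 answers to the same receptor, so a good extract could look feeble beside an already induced control. I will take the medium away for the exposure.

1. I will seed 96-well plates in normal medium the day before.
2. I will dilute the extracts in warm calcium- and magnesium-free PBS, with 0.1% DMSO throughout, using a pilot series to find non-toxic doses below saturation.
3. I will lay out vehicle, extracts and a known agonist in triplicate, with and without the antagonist CH-223191 at 10 µM.
4. I will aspirate, rinse gently with PBS and add 100 µL per well.
5. After four hours at 37°C, I will check that the cells are still attached and harvest RNA, measuring viability in parallel wells.
6. I will subtract a stable reference gene's Ct from the CYP1A1 Ct, then subtract the mean of that difference for vehicle in the same fluid. This gives ΔΔCt, and fold induction is 2^(−ΔΔCt).
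7. I will repeat the comparison in pure adult human serum. The winner in PBS could lose there, so each ranking gets labelled with its fluid.

The evidence behind this is thin, and my transcript background may differ in size. I will therefore compare vehicle in PBS, human serum and our medium on several days, looking for low, steady expression that the antagonist hardly changes. Blocking an extract's response would support AhR dependence, though a partial block would not rule it out.

Any protein work or longer exposure belongs in human serum, since PBS lacks nutrients. None of this will show what cocoa does in people.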